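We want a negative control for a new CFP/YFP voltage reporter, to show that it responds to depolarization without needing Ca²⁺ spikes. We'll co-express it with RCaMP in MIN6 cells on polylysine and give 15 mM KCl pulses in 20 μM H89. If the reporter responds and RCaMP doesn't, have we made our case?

Best answer: Your control depends on having removed an input, with one probe's silence as the proof. Yet partial suppression can silence a probe just as thoroughly as complete suppression, provided that the remainder lies below its range.

In this preparation, H89 can flatten RCaMP without ending the spikes, probably because they become too small for its roughly micromolar affinity. Your reporter might still be seeing Ca²⁺ on every pulse, and you would certify an independence that you had never tested.

Find out first whether the control is free of spikes. In parallel cells, replace your reporter with YC-Nano50 (Kd about 50 nM), as the two need the same channels, and retain RCaMP. Give identical pulses with and without H89. Both indicators should follow the untreated pulses. If YC-Nano50 still follows the treated ones, you need a different control. If neither does, verify that YC-Nano50 isn't saturated at rest before writing "no detectable spikes".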